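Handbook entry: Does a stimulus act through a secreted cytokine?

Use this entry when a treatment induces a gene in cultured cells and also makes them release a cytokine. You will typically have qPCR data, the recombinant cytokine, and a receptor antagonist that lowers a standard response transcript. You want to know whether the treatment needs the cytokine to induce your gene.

1. Dilute the cytokine until your gene returns to baseline, measuring both transcripts at your planned harvest time. Genes sharing a receptor can saturate at very different doses, so the standard transcript can drop tenfold while yours stays fully induced.

2. Titrate the antagonist against a cytokine dose that fully induces your gene and covers plausible endogenous exposure. Choose a nontoxic concentration that brings **your gene** near baseline. This step matters most, because suppressing a less sensitive transcript can leave ample signal for yours.

3. Run vehicle, treatment and cytokine, each with and without antagonist. The cytokine pair shows whether blockade was sufficient in that experiment.

4. Knock down the cytokine as a cross-check, and measure its protein in lysate and medium. A partial knockdown may still leave a saturating amount.

5. Read the cytokine pair first. If your gene was blocked there, an unchanged treatment response supports independence from that receptor under these conditions. Otherwise, record that sufficient blockade was not shown and a contribution remains possible.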